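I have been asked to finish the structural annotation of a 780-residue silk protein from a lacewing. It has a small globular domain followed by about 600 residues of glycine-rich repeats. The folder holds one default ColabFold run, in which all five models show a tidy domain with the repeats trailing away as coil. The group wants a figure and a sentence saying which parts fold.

Before calling that tail unstructured, I need to count the non-gap sequences at each alignment position. ColabFold's MMseqs2 search can leave repeats almost unaligned, and five models sharing that alignment share its blind spot. If depth collapses beyond the domain, I will search the unmasked sequence with Jackhmmer against UniRef90, small BFD and MGnify, confirm that the repeats gained depth, and predict again. This can recover hundreds of times more sequences, although evidence for a general benefit is thin. Any recurring fold goes into the figure as an alignment-dependent hypothesis.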